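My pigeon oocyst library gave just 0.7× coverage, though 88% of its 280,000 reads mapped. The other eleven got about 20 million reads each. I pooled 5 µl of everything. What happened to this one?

It was almost certainly under-represented in the pool. Equal volumes only give equal reads when molarities match, and this library got about a seventieth of what the others did. The 88% mapping says the material is good, and 0.7× is about right for so few reads.

Most likely the library was simply dilute. Measure it alongside two good ones by Qubit and library qPCR, and check the fragment sizes. If both readings are low, it had low input or a cleanup loss. A normal Qubit with low qPCR suggests poor adapter ligation, which means remaking it. If both are normal, suspect a missed or short transfer and just repool. Before paying for more sequencing, check the undetermined reads for its index pair, since a sample sheet typo only needs fresh demultiplexing.

About 8 million reads should give 20×, or 12 million for 30×, so ask the core about space on another run. If it is below their minimum concentration, concentrate it with beads, or add four to six PCR cycles and clean up. If it is barely detectable, remake it with more DNA, as deeper sequencing may mostly return duplicates.

Next time, dilute each library to the same molarity, such as 4 nM, before pooling equal volumes.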